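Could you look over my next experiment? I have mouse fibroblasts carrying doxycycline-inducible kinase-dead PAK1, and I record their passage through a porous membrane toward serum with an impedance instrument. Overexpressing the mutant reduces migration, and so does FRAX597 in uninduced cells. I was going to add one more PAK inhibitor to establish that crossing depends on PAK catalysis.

Spend those wells on PI3K inhibition. Mutant and drugged PAK may both accumulate as scaffolds that boost PI3K, so further agreement settles little. First examine phospho-AKT, cortactin rings and spreading, since labs differ and some cancer lines lose phospho-AKT. Then test control, induced and FRAX597-treated cells with and without 10 µM LY294002, verifying that excess signalling subsides and PAK stays blocked. Recovery argues against an absolute need for catalysis, while a surviving defect supports one. Rescue is known for fibroblast persistence, so crossing may differ. If LY294002 alone stops crossing, the test cannot decide.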